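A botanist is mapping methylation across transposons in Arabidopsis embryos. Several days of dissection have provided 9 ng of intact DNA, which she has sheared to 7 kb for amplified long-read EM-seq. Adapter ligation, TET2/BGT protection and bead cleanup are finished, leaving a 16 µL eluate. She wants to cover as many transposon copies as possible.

**What should she do next?**

She should concentrate the entire eluate to 6.6 µL, add 13.4 µL formamide, incubate this 67% mixture at 80 °C for 10 minutes, and chill it at once. Deamination reagents go straight in, to 100 µL, because APOBEC works in the remaining 13.4% formamide. She then purifies, amplifies with a uracil-tolerant, long-range polymerase, and removes short products with 0.82–0.9 volumes of ProNex beads.

**Why not use the customary 20% formamide at 85 °C?**

It would work, but with less library and probably more duplicates. The likely reason is that heat breaks long strands, and a single break between adapters removes a template however many cycles follow. Extra formamide lets the strands separate at a gentler temperature.

**How can she tell whether it helped?**

Support for these settings is narrow and may not extend to plants. She can first split comparable leaf DNA between both conditions, keep PCR cycles equal, and compare yield, then duplicates and coverage at matched depth. Conversion needs an unmethylated spike-in, because plants also methylate non-CpG cytosines.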